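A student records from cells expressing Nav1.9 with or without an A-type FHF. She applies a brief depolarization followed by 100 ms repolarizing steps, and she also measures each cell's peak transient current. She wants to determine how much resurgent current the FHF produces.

**Which part of the trace answers her question?**

The early hump does, because FHF-mediated resurgence peaks roughly 2 ms into repolarization.

**Why shouldn't she simply take the largest delayed current?**

Another current grows for tens of milliseconds without decaying. It also appears without FHF and is probably window current.

**How should she calculate the result?**

She should find the leak-subtracted peak after control tails subside but before the slow current develops, divide by peak transient current, and multiply by 100. She should not subtract the late level, which mostly develops after that peak.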